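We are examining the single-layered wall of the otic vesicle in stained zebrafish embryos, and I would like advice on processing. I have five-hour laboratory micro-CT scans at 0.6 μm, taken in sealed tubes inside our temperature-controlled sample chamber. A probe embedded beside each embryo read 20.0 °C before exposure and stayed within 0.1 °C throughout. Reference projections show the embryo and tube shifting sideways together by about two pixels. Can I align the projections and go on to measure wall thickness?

A micro-CT volume is built from projections collected one after another, so any movement between them softens the reconstruction. In long scans close to the source, radiant heat can also deform thin tissue, which alignment cannot repair. That calls for layers of reflective Mylar around the tube, with the specimen supported in cocoa butter, whose crystals still give an even background at this resolution.

Your probe, however, shows that the specimens did not warm. Tube and embryo also moved as one body, as expected from ordinary mechanical drift. You can use these scans without adding shielding.

Estimate the shift from each reference projection, interpolate over acquisition time, and apply the opposite shift to every frame. Refine the centre of rotation and reconstruct. Check that the vesicle wall is sharp and continuous, segment it, and measure thickness perpendicular to its surface. Confirm the boundaries in a histological section, and report the values as those of stained tissue, because preparation can cause shrinkage.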